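Components left together keep acting on one another, so what I eventually measure may not be what was made. Two things I've been reading fit this pattern.

Particles of peptide and messenger RNA, used to transfect cells, seem less damaging after weeks in the fridge than when freshly mixed. Free peptide probably does the harm, and may gradually join the particles or stick to the tube, though the evidence is thin.

Thawed, unfixed human brain digests itself during a long, warm soak in neuron stain, and ends up looking poor in cells and spines. Staining in ice water preserves far more. The mechanisms differ, but in each case the history of the wait passes for a property of the material.

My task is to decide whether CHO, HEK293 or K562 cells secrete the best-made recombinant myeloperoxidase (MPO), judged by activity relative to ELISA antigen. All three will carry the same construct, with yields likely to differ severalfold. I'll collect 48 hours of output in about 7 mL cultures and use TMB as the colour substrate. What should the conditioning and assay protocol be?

Conditioning is my storage period, and active MPO is the form that can vanish. The particular hazard is hydrogen peroxide, generated by cells and by medium under light. It inactivates MPO irreversibly without hiding it from the ELISA. My ratios would come out low by a different amount for each host, and the one making the best enzyme could finish last.

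Unlike brain slabs, my cultures must stay warm, so protection has to be chemical. I'll condition in complete medium with catalase, shielded from light and replaced daily. Starting around 0.5 µM, I'll choose a dose on the plateau for all three, with catalase-free cultures alongside. Each harvest gets 50 nM catalase and 1 mM PMSF before spinning and freezing. TMB development needs peroxide, so I'll immunocapture the MPO and wash away catalase first, then read antigen in separate wells against the same purified standard.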